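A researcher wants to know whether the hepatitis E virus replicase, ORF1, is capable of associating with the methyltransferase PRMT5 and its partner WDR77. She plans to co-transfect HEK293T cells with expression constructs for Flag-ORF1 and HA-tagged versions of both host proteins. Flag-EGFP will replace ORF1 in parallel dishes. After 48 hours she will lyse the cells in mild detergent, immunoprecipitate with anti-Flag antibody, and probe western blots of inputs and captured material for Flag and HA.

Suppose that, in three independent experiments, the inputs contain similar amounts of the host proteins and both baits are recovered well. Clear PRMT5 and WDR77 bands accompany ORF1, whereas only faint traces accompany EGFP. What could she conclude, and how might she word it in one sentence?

I first wonder what the capture reagent binds besides Flag, because PRMT5 and WDR77 are familiar contaminants of anti-Flag purifications. But the EGFP sample sees the same antibody, beads, detergent and HA-tagged proteins, and yields only traces. To explain the difference, background binding would have to be many times greater with ORF1, perhaps because abundant Flag-EGFP occupied nearly all the antibody. With both baits recovered well and the usual excess of antibody, that seems unlikely.

Mild detergent also preserves larger complexes, so RNA or another protein could bridge the partners. That would undermine a claim of direct binding, but it still counts as association.

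Could overexpression drive the interaction? It could favour one that is rare at natural levels, but she is asking whether the proteins are capable of associating, and the control shows that abundant host proteins don't accompany just any bait.

I think she can conclude that ORF1 can associate with both proteins, leaving direct contact and relevance during replication open. She could write: "HA-tagged PRMT5 and WDR77 co-immunoprecipitated with Flag-ORF1 well above the Flag-EGFP background in three independent experiments, indicating that ORF1 can associate with both proteins when co-expressed in HEK293T cells."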